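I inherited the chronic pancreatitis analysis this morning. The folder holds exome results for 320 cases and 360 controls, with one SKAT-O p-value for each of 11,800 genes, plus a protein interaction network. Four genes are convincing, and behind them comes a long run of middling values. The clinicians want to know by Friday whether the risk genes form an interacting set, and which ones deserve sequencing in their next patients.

HotNet2 suits the question, and my main decision is which genes get heat. I am tempted to seed the four hits and let diffusion find their partners, but too little heat moves for that. In effect, I will get back a connected subset of whatever I nominate. An FDR cutoff of 0.05 would leave me near the single-gene answer, and the program may refuse fewer than 20 genes.

Could I nominate 50 or 100 to be safe? Most additions would be null, and highly ranked nulls are exactly what turns up as false positives. More than half my reported genes could be wrong. Nor will I cut at a local FDR inflection, since that can give far too few genes or far too many.

My plan is therefore as follows.

1. I will sort all 11,800 p-values from smallest to largest and calculate q(i) as the minimum of 11,800 × p(j)/j over j ≥ i.
2. I will keep genes that are in the network and have q < 0.5.
3. If that leaves fewer than 20, which I expect, I will take the 20 network genes with the lowest p-values. Poor q-values should not put me off, because a weak test still pushes many causal genes toward the top.
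4. I will set their heat to −log p, set all other heats to zero, and run the program.
5. I will show results for all four edge thresholds, δ, marking the recurring genes, since I have no accepted basis for choosing one.

Before Friday I should examine the variants behind each member, because a significant subnetwork can carry passengers. Any of the four hits that lacks neighbors goes in a separate table.

Support for the number 20 comes only from simulations with closely connected causal genes. I will permute case status and redo the tests, selection and diffusion to see how readily similar clusters arise. If the true genes are scattered, I should expect little gain.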